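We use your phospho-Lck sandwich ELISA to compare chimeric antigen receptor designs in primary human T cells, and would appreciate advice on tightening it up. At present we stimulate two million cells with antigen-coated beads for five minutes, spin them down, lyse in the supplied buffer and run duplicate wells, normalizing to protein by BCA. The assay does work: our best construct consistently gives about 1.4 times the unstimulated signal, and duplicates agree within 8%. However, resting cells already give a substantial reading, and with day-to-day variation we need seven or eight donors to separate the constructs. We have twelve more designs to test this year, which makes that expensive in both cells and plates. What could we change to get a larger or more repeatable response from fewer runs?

I would first stop spinning the cells before lysis, then check whether Lck is the best readout. Much of the Lck in resting T cells is already phosphorylated at the activating Y394 site, and receptor engagement largely redistributes it, so 1.4-fold may be near the biological ceiling. Your duplicates suggest the ELISA itself is fine.

Phospho-ZAP70 (Y319), LAT or SLP-76 usually gives a much larger window and is the change likeliest to save donors. Whichever you measure, these steps should help:

- Stop the reaction directly. Phosphorylation changes during a spin, so stimulate in 50 to 100 µL and add an equal volume of ice-cold 2x lysis buffer with fresh phosphatase inhibitors. If your buffer is 1x, use several volumes and check recovery.
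- Synchronize contact. Mix cells and beads cold, spin briefly, then transfer to 37°C. Try 1, 2, 5 and 10 minutes, starting at three beads per cell.
- Lower the baseline. Remove expansion beads at least 48 hours ahead, rest overnight without IL-2, and finish with an hour or two in low serum.
- Match the cultures. Use the same day after activation, and equalize CAR-positive percentages with untransduced cells, since nonresponders dilute the signal.
- Normalize to total Lck. BCA also counts protein carried over from medium and beads.
- Compare within donors. Include a reference construct in every run and a frozen pooled lysate on every plate, then analyze log ratios with donor as a blocking factor.

Pilot this in two donors with your best construct, a weak one and untransduced cells, using uncoated beads as controls. Measure Lck and ZAP70 in the same lysates, with a dilution series to confirm linearity. A resting signal above that of untransduced cells suggests tonic CAR signaling, which is worth scoring too.

If the window stays narrow, screen all twelve designs by phospho-ERK flow cytometry, gating on CAR-positive cells. That needs about 200,000 cells per condition and saves the ELISA for finalists.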